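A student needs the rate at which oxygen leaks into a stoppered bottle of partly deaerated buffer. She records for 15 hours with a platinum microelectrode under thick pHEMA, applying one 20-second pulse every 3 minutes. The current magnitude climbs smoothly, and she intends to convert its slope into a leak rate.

Does the slope measure leakage alone?

Probably not. Pulsing can itself raise the signal, even with time for oxygen replenishment. At roughly 0.1% each, 300 pulses add about 30%.

How should she schedule a repeat?

She should cap the pulse count at tolerable drift divided by gain per pulse. Tolerating 2% permits 20 pulses, one every 45 minutes.

How can she verify this?

The 0.1% is tentative, so she should run that schedule and an hourly one, with three sensors each, for 15 hours in protein-free buffer at unchanging oxygen and temperature.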